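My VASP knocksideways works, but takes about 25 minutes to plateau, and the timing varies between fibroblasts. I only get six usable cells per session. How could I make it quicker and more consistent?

My best bet is that anchor supply is limiting, since varying anchor to VASP ratios would explain both the slowness and the scatter. Try three parts mitochondrial FRB plasmid to one part FKBP-VASP, and choose cells with bright anchor and dim VASP. For lasting consistency, make a stable line and sort for that combination within a narrow gate.

To check, plot half-time against anchor and VASP brightness in your existing movies, and run plain fluorescent FKBP, which should move within a couple of minutes. If that control is also slow despite abundant anchor, improve drug delivery. Add an equal volume of warm medium containing freshly diluted rapamycin, for 200 to 500 nM final, and keep the dish at 37°C.

If the control is fast and VASP still lags, release from adhesions probably sets the pace, and you'll see the cytoplasm clear first. Replating on fibronectin two to three hours beforehand gives younger, more uniform adhesions. If cytoplasmic VASP is slow too, lengthen the linker to FKBP.

You can also get more cells without speeding anything up. Mark 15 to 20 positions at 40x, use hardware autofocus and image once a minute. Should the spread persist, align each cell's response to its own time of half-maximal depletion.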